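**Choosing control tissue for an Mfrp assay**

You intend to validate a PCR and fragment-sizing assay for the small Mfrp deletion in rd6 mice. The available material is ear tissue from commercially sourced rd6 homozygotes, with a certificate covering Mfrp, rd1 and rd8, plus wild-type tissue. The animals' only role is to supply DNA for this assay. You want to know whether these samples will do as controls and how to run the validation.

A hasty verdict would reject good control DNA because its certificate omits Pde6b rd10. That omission matters when rd6 mice are bred or their retinas are measured. A commercially sourced colony can carry rd10 in exon 13, where an rd1 assay does not look, and homozygotes lose their outer nuclear layer by six weeks. In that work, breeders need an rd10 genotype.

Your mice supply only DNA, and your assay reads only Mfrp. Pde6b is a separate gene, and its genotype does not change the length of an Mfrp amplicon. The samples are suitable as they are, so validate in the ordinary way.

1. Extract DNA from the rd6 and wild-type tissue by the method you will use routinely. Measure the concentrations and dilute the samples to match.
2. Mix equal amounts of the two DNAs to stand in for a heterozygote. This shows whether the assay detects both alleles in one tube.
3. Amplify the rd6, wild-type and mixed samples with primers flanking the deletion. Include a no-template reaction to reveal contamination.
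4. Separate the products by capillary electrophoresis with a size standard, since a deletion of a few bases is hard to resolve on ordinary agarose.
5. Compare the peaks. The rd6 product should be shorter than the wild-type product by the length of the deletion, the mixture should show both, and the blank should show neither.
6. If the peaks are weak or off scale, adjust the template amount or product dilution. If the blank amplifies, replace the reagents and rerun it.
7. Repeat on another day with coded samples, and compare the calls with the known Mfrp genotypes.

When the calls agree and the blanks are clear, adopt the assay and store aliquots of these DNAs as its standing controls.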